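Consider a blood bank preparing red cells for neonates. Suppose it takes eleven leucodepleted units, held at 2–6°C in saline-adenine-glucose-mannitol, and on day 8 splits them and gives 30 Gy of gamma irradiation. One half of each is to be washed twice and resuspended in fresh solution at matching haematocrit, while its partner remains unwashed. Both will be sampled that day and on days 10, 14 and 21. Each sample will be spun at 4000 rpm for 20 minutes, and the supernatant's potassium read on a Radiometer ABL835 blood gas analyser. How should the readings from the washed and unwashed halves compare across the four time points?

We start from the fact that cold storage nearly stops the sodium-potassium pump, so potassium leaks out steadily, and irradiation roughly doubles that leak. Washing removes what has already accumulated, but it does not repair the membrane. With haematocrits matched, we expect both halves to gain potassium at broadly similar rates from different starting points, slowing as the gradient runs down.

As rough estimates, the unwashed halves should hold 10–20 mmol/L on day 8, about 30 on day 10, 45 on day 14 and 55–65 on day 21. The washed halves should start at around 1–2 mmol/L, then reach about 15–20, 30–35 and 45–55. Many of these values exceed a blood gas analyser's usual range, so we would dilute those supernatants and correct the readings.

We therefore expect the washed halves to read lower at all four time points, with the greatest proportional advantage on day 8. That advantage fades quickly, and within about two days they will be back near their pre-wash concentration.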